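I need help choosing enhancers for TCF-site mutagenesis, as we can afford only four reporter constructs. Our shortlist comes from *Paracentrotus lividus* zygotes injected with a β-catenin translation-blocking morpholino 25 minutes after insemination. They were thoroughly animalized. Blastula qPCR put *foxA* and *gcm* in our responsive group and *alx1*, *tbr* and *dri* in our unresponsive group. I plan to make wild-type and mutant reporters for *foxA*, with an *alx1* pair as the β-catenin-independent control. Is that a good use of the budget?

Hold the order for the *alx1* pair, because that gene is unsuitable as an independent control. Skeletogenic genes in *P. lividus* need β-catenin, but roughly the first 20 minutes of translation after fertilization provides enough to activate them at near-control qPCR levels. Your embryos had that time, and the morpholino could not remove what they had made. Your two groups therefore probably separate genes needing hours of production from genes needing minutes. Animalization occurs with or without the early supply and cannot validate the shortlist.

Rebuild the list before cloning.

1. Inject the morpholino into unfertilized eggs, then fertilize them. This is the step that decides the classification. From the same spawning, raise controls and siblings injected with the same dose at 25 minutes.
2. Take RNA at about 10 and 15 hours, so that failure to activate can be distinguished from failure to maintain expression.
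3. Assay every candidate, including possible replacement controls. Expect *foxA* and *gcm* to drop more than twofold under both schedules, and skeletogenic transcripts to be lost after egg injection.
4. Fix some embryos for a *tbr* in situ. The later block may leave fewer, patchy cells stuck in the epithelium despite an ordinary qPCR value.
5. Sort the genes again. Those lost under both schedules need continued production. Those lost only after egg injection are dependent but need only brief production. Only those preserved after egg injection are candidates for your independent control.
6. Spend one reporter pair on *foxA* and the other on a gene from that last class. Dependence alone does not establish direct TCF regulation, so the mutagenesis still has a question to answer.

The 20-minute estimate comes from releasing a morpholino with light, with little replication and a twofold cutoff. Direct injection should act similarly, and your sibling comparison will check that before you spend the money.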